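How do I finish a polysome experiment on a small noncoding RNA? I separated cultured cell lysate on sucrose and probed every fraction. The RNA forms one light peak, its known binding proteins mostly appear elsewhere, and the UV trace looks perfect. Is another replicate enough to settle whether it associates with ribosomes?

The usual approach is to trust a native gradient whenever its trace looks good, but that trace only shows that ribosomes survived. A loosely held RNA can detach in every replicate, and separation from its partners is a warning. Even the light fixation used for translation factors may be insufficient.

Try about 2% methanol-free formaldehyde on the cells for 10 minutes at room temperature, then quench with 100 mM glycine. These cells resist detergent, so sonicate them in lysis buffer on ice, using five 10-second bursts. Fixed polysomes remain detectable. Digest the fractions with proteinase K and heat before extracting RNA.

That dose has a narrow evidence base, so test 0, 0.5, 1 and 2%, plus something higher. For each, calculate signal at 40S and heavier divided by total signal. Increase until this stops rising, backing off if lysis becomes inefficient. Wider peaks alone are no reason to retreat.

Partners should now follow the RNA, with eIF3 still concentrated at 40S. Confirm by pulldown without fixation, and describe the result as comigration.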